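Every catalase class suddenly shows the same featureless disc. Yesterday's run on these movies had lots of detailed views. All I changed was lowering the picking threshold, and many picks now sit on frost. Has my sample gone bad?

No, your sample is fine. These are the same movies that gave detailed views yesterday. The lower threshold let in frost, which has much stronger contrast than protein and can take over 2D classification.

Restore yesterday's threshold, re-extract and rerun with the same settings. Look at the picks on ten or so micrographs first, including a frosty one. The detailed views should come straight back.

If you lowered it to catch faint particles or rare views, there are better ways to get them:

- Keep the lower threshold but add an upper limit to reject frost, using the power score in cryoSPARC's Inspect Picks or the maximum noise standard deviation in RELION. Drop badly contaminated micrographs too.
- Use yesterday's best classes as templates, low-pass filtered to 20 Å, or train Topaz on a thousand or so clean particles. Topaz is usually better when frost is widespread.
- Run two or three rounds of 2D with 100 to 200 classes, discarding obvious ice each time. Filter the picks first, since real particles are currently buried in those discs.

If the discs persist at the old threshold, clone yesterday's job and run it on yesterday's particle stack. If that works, compare the box size, pixel size, mask diameter and CTF inputs between the runs, because a setting has probably reset.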